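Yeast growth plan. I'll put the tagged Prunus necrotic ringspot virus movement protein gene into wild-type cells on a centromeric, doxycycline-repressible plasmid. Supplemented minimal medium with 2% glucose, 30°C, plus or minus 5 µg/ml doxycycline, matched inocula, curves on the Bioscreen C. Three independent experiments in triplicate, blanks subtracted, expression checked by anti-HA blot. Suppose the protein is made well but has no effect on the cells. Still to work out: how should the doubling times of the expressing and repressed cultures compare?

Think of what one of your cells meets when you put it into a Bioscreen well. It has plenty of glucose, and after a short lag it settles into mainly fermentative growth. Without doxycycline, it keeps making the movement protein, which by your assumption does it no harm. With doxycycline, the drug enters, binds the tetracycline-controlled activator and shuts down transcription. Any protein carried over is then degraded or diluted with each division, and since it is harmless, that delay doesn't affect growth.

The main thing to consider is whether the cell notices the antibiotic in any other way. Doxycycline targets bacterial-type ribosomes, so mitochondrial translation is the plausible weak point. To distort your comparison, it would have to slow exponential growth by more than the few percent that runs typically vary. But 5 µg/ml is a routine dose for these promoters and has little effect on yeast growth, and a cell fermenting 2% glucose depends little on respiration. Any mitochondrial effect would be more likely to appear after the glucose runs out, beyond the part of the curve you use for doubling times.

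The expressing cell also pays for making an extra protein. For that to show, the product would generally need to reach a percent or more of total cell protein. From a centromeric plasmid at one or two copies, it will probably be well below that, even with a strong band on your blot. Both cultures carry the same plasmid and activator, so those costs are shared.

You should expect essentially the same doubling time in the expressing and repressed cultures, with a ratio close to one and overlapping exponential curves. As a rough estimate, both will double in about two to two and a half hours, depending on your strain and supplements. The blot should show a clear HA band without doxycycline and little or none with it.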